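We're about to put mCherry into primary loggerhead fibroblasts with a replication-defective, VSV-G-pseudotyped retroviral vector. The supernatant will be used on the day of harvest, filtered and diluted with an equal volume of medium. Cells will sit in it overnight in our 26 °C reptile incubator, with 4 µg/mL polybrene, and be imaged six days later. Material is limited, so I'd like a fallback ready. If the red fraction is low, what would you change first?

People will warn you about losing titre through freezing and thawing, but that can't affect supernatant used on the day it is collected.

Notice instead that two biological systems with different thermal histories will share a dish, and only one has been consulted about the thermostat. A process can be held back by whichever participant is furthest from its working range, while the other looks perfectly well and gives you no hint of trouble.

Your fibroblasts are at home at 26 °C, whereas the vector descends from a virus of mammals. It does transduce these cells poorly at that temperature. The probable reason is that integrase or another of its enzymes needs more heat, though this hasn't been demonstrated. A sparse red field would tempt you to raise the polybrene, risking scarce cells while leaving the handicap in place.

I would change the incubator for that one night, and I wouldn't wait for a failure to do it. The temperature for growing these cells need not be the temperature for infecting them. They can spend 12–20 hours at 37 °C and go on growing for months, and you can hope for about one cell in three to be labelled. The improvement is more dependable than the exact number.

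Keep your mixture, and add 2 mL per well of a six-well plate at about 40% confluence, using biosafety level 2 practice. Give it sixteen hours at 37 °C in humidified 5% CO₂. Next morning, swap in fresh medium and put the plate back at 26 °C until you image it.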